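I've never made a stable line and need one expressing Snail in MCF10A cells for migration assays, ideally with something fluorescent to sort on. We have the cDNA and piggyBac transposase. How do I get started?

I'd clone Snail into an all-in-one, dox-inducible piggyBac vector with a separate constitutive fluorescent marker, since chronic Snail slows growth and selects for low expressers. Keep Snail untagged, sequence the plasmid, and make an empty-vector line alongside.

Transfect early-passage cells in a six-well plate with 2 µg vector and 0.5 µg transposase plasmid using Lipofectamine 3000, or nucleofect if efficiency is poor. Include a well without transposase. Once its fluorescence fades, usually by 10 to 14 days, sort a pool of positives from the transposase well, expand and freeze.

Try 0.1 to 1 µg/mL dox for three to six days, blotting for Snail, E-cadherin and vimentin. For migration, compare both lines with and without dox, matching density and EGF because both affect MCF10A motility.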